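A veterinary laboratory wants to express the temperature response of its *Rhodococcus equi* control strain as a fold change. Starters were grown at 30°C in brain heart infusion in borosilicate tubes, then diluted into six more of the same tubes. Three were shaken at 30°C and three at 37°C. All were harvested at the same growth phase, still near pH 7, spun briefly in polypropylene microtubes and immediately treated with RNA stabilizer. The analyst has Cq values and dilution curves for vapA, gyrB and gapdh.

A fold change is only as sound as its baseline, so begin with how the 30°C cells were grown. Some plastic vessels switch on vapA at this temperature, raising its transcript by tens of times and hiding most of the response to warming. Here, both starters and experimental cultures grew in borosilicate, which is glass. A brief spin in polypropylene followed by immediate stabilization is reasonable handling. The baseline can therefore be used as it stands, and ordinary relative quantification applies.

1. Inspect the no-template and no-reverse-transcriptase controls. Contaminating DNA matters most in the 30°C samples, where transcript should be scarce but measurable.

2. Obtain each gene's amplification factor from the slope of Cq against log10 template amount: A = 10^(−1/slope). Perfect doubling gives A = 2.

3. Average the technical replicates for each culture. Then average the three 30°C cultures to obtain one baseline Cq per gene.

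4. For every gene in all six cultures, calculate Q = A^(baseline Cq − culture Cq).

5. Confirm that gyrB and gapdh are steady across temperatures at equal RNA input. Normalize each culture by calculating Q(vapA) / √[Q(gyrB) × Q(gapdh)].

6. Take log2 of the normalized values. Subtract the 30°C mean from the 37°C mean, and calculate a confidence interval for that difference, counting cultures rather than PCR wells as replicates.

7. Raise 2 to the power of the difference and of each confidence limit to obtain the fold change and its interval.

Expect a response on the order of a hundredfold, corresponding to about seven cycles with efficient amplification. That figure rests on limited evidence, so the laboratory should derive its acceptance limits from its own replicates. Report the result with the medium, pH, growth phase and vessel type. Nothing in this design calls for regrowing the cultures or adding a comparison of vessels.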